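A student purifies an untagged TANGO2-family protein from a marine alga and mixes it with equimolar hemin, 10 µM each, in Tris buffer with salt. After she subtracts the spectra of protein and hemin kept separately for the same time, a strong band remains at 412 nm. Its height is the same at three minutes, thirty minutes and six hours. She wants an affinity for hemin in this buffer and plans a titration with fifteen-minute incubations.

A Soret band reports only the complex that has formed by the time of the scan.

**1. When does that make a quick assay misleading?**

It misleads when binding is slow or depends on reductant. Some TANGO2-family proteins can take over four hours to show a band with ferric hemin. An absent or growing band calls for six hours in darkness with and without 5 mM dithiothreitol.

**2. Does this student need that extra work?**

She does not. Her signal is complete at three minutes and stays constant, so fifteen minutes is reasonable. Reductant could also change the ferric ligand whose affinity she wants.

**3. How should she proceed?**

She should titrate 0–30 µM hemin into 10 µM protein as planned and subtract matching controls. She can then fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P and H are total protein and hemin, and S = P + H + Kd. She should report Kd as apparent and confirm binding by an independent technique.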